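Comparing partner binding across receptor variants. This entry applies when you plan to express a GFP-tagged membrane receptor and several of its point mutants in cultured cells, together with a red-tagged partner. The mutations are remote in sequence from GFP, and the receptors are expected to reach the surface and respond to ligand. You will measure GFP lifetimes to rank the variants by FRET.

The mutations are in the donor construct, so each variant needs its own baseline.

1. Express every GFP fusion with and without acceptor in each session. Even a normally functioning mutant's unquenched lifetime can depart from wild type by the size of the FRET effect.
2. Measure about ten donor-only cells per variant, keeping compartment and settings constant so that baselines are comparable.
3. Calculate E = 1 − τDA/τD from that variant's amplitude-weighted lifetimes with (τDA) and without (τD) acceptor, because a borrowed baseline can conceal or inflate transfer. Rank the receptors by these efficiencies.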